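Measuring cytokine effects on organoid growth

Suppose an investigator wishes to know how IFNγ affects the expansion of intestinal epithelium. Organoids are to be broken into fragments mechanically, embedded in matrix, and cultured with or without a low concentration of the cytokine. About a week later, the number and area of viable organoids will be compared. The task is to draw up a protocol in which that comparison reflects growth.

A fragment must establish before it can grow, and treatment present from seeding acts on both stages. The distinction matters for IFNγ, because a normally tolerated dose can reduce establishment when given within five minutes of mechanical passage. The resulting shortage of organoids is readily mistaken for growth inhibition.

Fragments should therefore be counted and seeded in normal growth medium, with cytokine and vehicle added after a fixed interval. In mouse small-intestinal organoids, a 90-minute interval before 0.25 ng/mL IFNγ avoids the fall in viable counts on day 6. The reason for the early sensitivity is uncertain.

Neither the sensitivity nor the interval can be assumed for other species or dissociation methods. In such systems, 24 hours is an inexpensive default, although a high dose may still be toxic. Viable organoids per seeded fragment should be reported alongside area, so that any loss is visible.

Because a delay conceals early effects, the question determines the schedule. Dose immediately to study establishment or acute injury, and wait before dosing to study growth.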